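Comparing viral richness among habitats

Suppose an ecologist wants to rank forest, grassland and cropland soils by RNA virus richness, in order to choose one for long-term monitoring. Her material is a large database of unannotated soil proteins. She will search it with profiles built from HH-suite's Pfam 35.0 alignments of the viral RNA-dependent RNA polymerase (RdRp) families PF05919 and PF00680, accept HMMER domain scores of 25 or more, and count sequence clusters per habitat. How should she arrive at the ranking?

The hits must be sorted before they are clustered. This search yields mainly proteins resembling reverse transcriptases (RTs) and can swell the candidate list roughly tenfold, so the ranking could reflect RT diversity. A remedy already in use, though its loss of true RdRps is unmeasured, begins with a tree of each alignment. Locate the RdRp group by its named RdRps, and the RT group by its maturases and group II intron proteins. Make a profile of each and score all hits against both. Rank the habitats using only candidates that score higher against RdRp.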